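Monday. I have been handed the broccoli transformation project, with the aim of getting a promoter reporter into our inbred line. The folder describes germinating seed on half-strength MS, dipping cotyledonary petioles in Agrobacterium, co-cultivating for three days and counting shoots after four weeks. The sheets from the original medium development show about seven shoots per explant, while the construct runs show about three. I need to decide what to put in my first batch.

Those development plates never saw bacteria. Infection can easily halve regeneration, so polishing the recipe on clean explants would answer the wrong question. It can also push the auxin optimum upward. I'll fix cytokinin and try our current NAA and three higher levels on inoculated petioles.

Tenoxicam, which dampens plant immunity, is worth trying too. My instinct is to add it with the bacteria, but in Chinese cabbage it helps only in the germination medium, where 50 µM yields roughly a third more shoots. So I must plan this before sowing.

The evidence is thin, and the drug has not always worked in Brassica, so broccoli needs its own timing check. I'll apply 50 µM during germination, co-cultivation or shoot induction separately, with matched solvent controls and three replicates of 50 explants, all at one NAA level. An uninfected set will show what infection costs.

At 25–30 days I'll divide total shoots and positive shoots by explant number. I'll also record each shoot's source, since siblings may share an event.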